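A measurement near its ceiling says little about the process beneath it.

In immunodeficient mice, a poorly colonizing Borrelia mutant can catch up with its parent strain, probably because the host supports only so many bacteria. The defect shows when fewer are given at the outset.

Similarly, a bacterial signaling enzyme can lose much of its activity and still control a reporter gene fully. Extra replicates merely confirm the misleading result, whereas measuring the purified enzyme's rate reveals the damage.

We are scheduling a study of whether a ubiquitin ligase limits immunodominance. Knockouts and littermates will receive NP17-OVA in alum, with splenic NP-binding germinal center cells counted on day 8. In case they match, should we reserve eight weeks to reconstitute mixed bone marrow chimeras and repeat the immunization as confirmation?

At seventeen NP per OVA, NP dominance is as hard to increase as that bacterial load or reporter response. The chimeras would inherit this limit, so two negatives could agree and both mislead. Chimeras also ask a different question, whether mutant cells outcompete wild-type cells. Use those weeks to lower the hapten density.

1. Prepare conjugates with roughly three and nine NP per OVA.
2. Schedule a day 8 wild-type pilot to confirm that they favor OVA and NP respectively, with both populations measurable.
3. Book both genotypes for each conjugate, and stain for both specificities.
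4. Compare dominant-to-subdominant ratios. If the ligase limits dominance, knockouts should score higher with both.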